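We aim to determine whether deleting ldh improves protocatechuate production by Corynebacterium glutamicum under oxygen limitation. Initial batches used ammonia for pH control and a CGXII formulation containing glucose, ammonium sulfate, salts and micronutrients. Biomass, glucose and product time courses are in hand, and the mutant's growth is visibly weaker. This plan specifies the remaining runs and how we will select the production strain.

The primary analysis will ask whether the growth gap depends on urea. Our formulation omits it, and adding it can bring Δldh growth close to parental levels. Attributing the gap directly to impaired NAD+ regeneration could therefore discard the better producer.

Both strains will run in replicate at 0 and 5 g/L filter-sterilised urea, with ammonium sulfate, agitation, aeration and volume fixed and acid available. We will compare mutant-to-parent ratios of biomass and glucose uptake between media. Ratios approaching one with urea will indicate rescue. We will record delivered ammonia and residual ammonium, but adequate ammonium will not cancel the test, since urea also supplies CO2.

Shortlisting will use titre divided by dry biomass at one shared time, reported beside absolute titre. Final selection will use titre, yield and volumetric productivity in fed-batch, with both strains in the same growth-restoring medium. We expect any advantage to shrink from its per-biomass value, and will remeasure succinate and acetate, which may rise.

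Support for this approach is slim and the mechanism unsettled, so we will also check our product at several oxygen supplies.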